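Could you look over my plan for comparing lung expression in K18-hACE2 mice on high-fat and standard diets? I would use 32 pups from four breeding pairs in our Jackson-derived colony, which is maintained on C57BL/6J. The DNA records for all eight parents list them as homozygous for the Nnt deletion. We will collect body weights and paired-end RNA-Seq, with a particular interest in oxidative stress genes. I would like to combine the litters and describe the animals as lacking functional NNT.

Your plan is sound, and you can describe the mice that way.

Trouble arises with this line when Nnt status is taken from the strain name alone. Jackson-derived K18-hACE2 mice can carry the intact gene, and an entire cohort can express the exon 9 that C57BL/6J lacks. In your case, both parents of every litter are verified deletion homozygotes. They have no intact copy to pass on, so the pups need neither an Nnt PCR nor a search of their reads.

I would run the study as follows.

1. Record each pup's parents, litter, sex and transgene status. Link the parental DNA records to the sample sheet, since they support your statement about NNT.
2. Randomise to diet within litter and sex, so that no breeding pair supplies just one arm. Use several cages per diet, because cage mates share their food and surroundings.
3. Start the diets at the same age and weigh all animals on the same schedule.
4. Collect the same lung lobe at a consistent time of day. Balance the diets across collection days, RNA extractions and library batches.
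5. Run your usual read quality checks, quantify the genes and inspect sample clustering for outliers or batch effects.
6. Test the diet effect while accounting for sex, litter and shared cages, and control the false discovery rate. Define your oxidative stress gene set before looking at the results. Leave Nnt genotype out of the model, since it is the same in every animal.
7. State in the methods that the mice were maintained on C57BL/6J and bred from parents verified as homozygous for the Nnt deletion.

Go ahead and combine the litters in one analysis, treating all 32 mice as lacking functional NNT.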